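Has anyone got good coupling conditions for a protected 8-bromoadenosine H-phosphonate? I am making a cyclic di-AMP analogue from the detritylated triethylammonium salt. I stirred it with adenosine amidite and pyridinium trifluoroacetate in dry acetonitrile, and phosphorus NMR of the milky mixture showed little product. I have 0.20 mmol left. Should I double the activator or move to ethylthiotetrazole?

The milkiness suggests undissolved salt, which neither change fixes. Try acid and pyridine, even with no DMT present, after checking acid tolerance. Dissolve your remainder in 2.4 mL of dichloromethane, then add 36 µL of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane. After ten minutes, add 0.29 mL of pyridine. Evaporate, then dry down three times from anhydrous acetonitrile, leaving the residue unwashed. This is unproven for your nucleoside, so confirm dissolution in 0.5 mL of dry acetonitrile before adding 0.26 mmol of amidite in 1.5 mL. Stir for ten minutes without activator.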